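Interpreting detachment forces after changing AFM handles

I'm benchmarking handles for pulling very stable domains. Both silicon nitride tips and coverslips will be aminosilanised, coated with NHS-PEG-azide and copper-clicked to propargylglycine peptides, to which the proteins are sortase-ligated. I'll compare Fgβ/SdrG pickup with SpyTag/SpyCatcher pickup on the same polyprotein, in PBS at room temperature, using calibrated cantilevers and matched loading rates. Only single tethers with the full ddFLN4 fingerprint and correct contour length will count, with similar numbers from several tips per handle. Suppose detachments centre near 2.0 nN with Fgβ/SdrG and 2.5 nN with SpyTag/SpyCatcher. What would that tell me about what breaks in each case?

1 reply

Each tether is a series of links, and you record whichever fails first. The useful feature of your comparison is that the silane, PEG, triazole, sortase junctions and polyprotein are common to both arrangements, so the higher force tells you what those shared parts can withstand.

Could that shared chemistry be failing at 2.0 nN? Covalent surface attachments can break in this range, so the number alone would be ambiguous. However, the same attachments would then fail near 2.0 nN with SpyTag/SpyCatcher too. Reaching 2.5 nN at matched loading rates argues strongly that exchanging the handle removed the weakest link.

Could the gap be measurement error? It is 25%, whereas cantilever calibration is typically uncertain by around 10%, and using several tips per handle averages much of that down. Double tethers could inflate forces, but your fingerprint and contour length criteria address them. The ddFLN4 domains unfold at around a hundred piconewtons or less, so selecting on them hardly biases ruptures twenty times higher.

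Overlap between the distributions deserves a rough calculation. For a covalent bond with a barrier distance of 0.02 to 0.03 nm, the failure rate rises by a factor of e every 0.14 to 0.2 nN. Half a nanonewton below the peak, only a few percent to a tenth of those links should have broken. Some Fgβ/SdrG traces will therefore end in anchor failure, but too few to determine the centre.

I would read the 2.0 nN population, with good confidence, as mostly unbinding of the noncovalent Fgβ/SdrG complex. With SpyTag/SpyCatcher, the isopeptide bond makes the load path covalent throughout, so 2.5 nN represents bond scission or loss of the anchor somewhere along it. The silane attachment is a plausible site, but these forces cannot identify it. Report that value as the strength of the whole tether at your loading rate, and as a lower bound for the Spy linkage. Your design supports that conclusion as it stands.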